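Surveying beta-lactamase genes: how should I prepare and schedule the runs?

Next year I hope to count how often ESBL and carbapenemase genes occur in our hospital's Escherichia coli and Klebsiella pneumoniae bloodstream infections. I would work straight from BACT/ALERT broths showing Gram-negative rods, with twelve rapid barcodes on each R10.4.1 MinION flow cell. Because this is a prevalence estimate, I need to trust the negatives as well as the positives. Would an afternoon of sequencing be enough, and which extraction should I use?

**Best answer:** Use an extraction that leaves the human DNA in, and run overnight.

The extraction is the choice that can cost you everything. Host depletion sounds like the way to get depth, but only a third or so of the bases from a flagged bottle are typically human. Even removing them all would give about 1.6 times the bacterial data. Meanwhile, for at least one laboratory, MolYsis and QIAamp DNA Microbiome mean dilute, impure DNA and no usable sequence. Failed extracts are also said to kill pores as they are loaded.

Here is what I would do.

1. Within 28 hours of the flag, take 1–1.5 mL of broth straight into the QIAamp BiOstic Bacteremia kit. Budget an hour and a half.
2. Look for A260/230 of at least 2.2 and A260/280 of at least 1.8. If either is lower, use 1.8× AMPure XP beads. By report, this helps BiOstic extracts with a low A260/230 but won't save extracts from the two depleting kits.
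3. Load your twelve barcodes and leave adaptive sampling off. Rejecting human reads makes assemblies slightly more complete at one hour, but less complete by eight.
4. Sequence for 15–20 hours. Your two species need that long to reach about 25-fold coverage, where resistance-gene detection becomes reliable. Stop at five hours and you should expect to miss about a fifth of resistance genes.
5. Run NoHuman with its default settings, assemble, and search a resistance-gene database. Count a sample as negative only once it has reached the target depth.

Use your first pool as a local check. You would have grounds to test depletion on a spare flow cell only if it were both mostly human and short of coverage. Otherwise, book 20-hour runs of direct extracts, and reduce the pool size if samples keep finishing shallow.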